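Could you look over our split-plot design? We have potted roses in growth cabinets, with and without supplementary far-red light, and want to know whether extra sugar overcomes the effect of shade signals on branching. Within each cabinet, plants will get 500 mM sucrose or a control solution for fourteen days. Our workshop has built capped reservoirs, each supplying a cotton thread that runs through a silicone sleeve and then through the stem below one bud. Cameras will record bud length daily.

Replace the threads with a cut leaf stalk dipped directly in the reservoir. At 300 mM and above, sugar can crystallize along cotton even when it is protected from drying, so you cannot rely on the sleeves. Underfed plants would suggest that sugar cannot overcome far-red light. Keep your 500 mM dose (171 g/L).

At the target node, remove all but the leaf's two lowest leaflets. Immediately submerge the freshly cut tip of its central stalk, the rachis, and keep it covered. On day seven, trim off 0.5 cm and reimmerse it at once. Trim earlier if the reservoir loses no more weight than an evaporation blank.

Under both light treatments, feed controls mannitol through the rachis at matching osmolarity. Your threads remain useful for a positive control of 50–500 µM benzylaminopurine, which tests whether the buds can grow.

The concentration limit rests on observations in one cultivar, and second-week delivery is unconfirmed. Supply 3% of the sucrose as ¹³C-sucrose, check stem enrichment against water-fed plants, and keep weighing through day fourteen.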